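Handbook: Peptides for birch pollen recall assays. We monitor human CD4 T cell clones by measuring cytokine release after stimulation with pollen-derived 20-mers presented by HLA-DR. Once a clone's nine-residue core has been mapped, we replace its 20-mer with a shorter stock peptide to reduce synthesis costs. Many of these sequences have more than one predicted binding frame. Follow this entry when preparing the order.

1. Retain four native residues before the core. Keeping just two preserves the standard backbone contacts but can sacrifice severalfold potency.
2. Do not substitute glycines, because they replace only part of the flank's contribution.
3. Keep the flank where another frame overlaps it, unless removal proves helpful or you need a single frame. Cutting can cost more than competition.
4. Titrate against the 20-mer, requiring the same EC50 and maximum across repeats. This default rests on limited mouse evidence, so each human clone needs checking.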